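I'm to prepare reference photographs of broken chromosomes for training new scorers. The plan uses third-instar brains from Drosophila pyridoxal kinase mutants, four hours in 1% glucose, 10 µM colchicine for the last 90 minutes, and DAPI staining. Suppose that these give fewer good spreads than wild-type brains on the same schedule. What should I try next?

I'd be assuming that a treatment which prepares normal tissue also prepares tissue with altered metabolism. But whatever makes a sample interesting can also change its response to processing, so I should question that step before my squashing technique.

In these mutants, glucose leaves about 40% of mitotic cells with spindles despite colchicine, perhaps through more stable microtubules. Cells slipping into anaphase would cost me photographs. Stronger or longer colchicine treatment is untested.

So I'll look for anaphases, stain spare brains for tubulin, and repeat with 1.7 mM tyrosine present for all four hours, keeping colchicine as it is. That means dissolving 0.31 mg/mL in warm saline and cooling it before adding any serum. Tyrosine roughly halves the resistance with no detectable change in breakage. Pyridoxal phosphate would help arrest too, but I'll leave it out because it suppresses the very damage I need to photograph.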